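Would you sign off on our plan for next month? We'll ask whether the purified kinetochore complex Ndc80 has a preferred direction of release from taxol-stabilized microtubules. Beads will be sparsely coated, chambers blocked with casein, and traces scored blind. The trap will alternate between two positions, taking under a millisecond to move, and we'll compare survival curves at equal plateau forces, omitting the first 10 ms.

Not quite yet, because you're matching the final loads while reaching them extremely fast. An attachment that survives a sharp tug isn't necessarily the same as it was beforehand. If it has been altered, its later survival reflects the tug, and trimming the start of the record won't undo that.

Your submillisecond move is such a tug. Comparable moves make dynein's isolated stalk and binding domain release preferentially forward, a bias that goes away with slow loading. The spike is only a proposed cause, and I can't say whether Ndc80 is susceptible. Still, you risk presenting an effect of the waveform as a feature of chromosome attachment, and no rise time is known to be safe.

Begin the month with slow ramps. With the trap motionless, drive the stage both ways at a nominal 5–6 pN/s, excluding attachments that form before the bead recenters. Convert rupture forces to release rates, using the loading rate measured over the last 200 ms of each event. Then run a short jump series on that preparation and superimpose the rates for each direction. Continue with jumps if they match. Otherwise, rely on the ramps for gradual loading and report the discrepancy.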